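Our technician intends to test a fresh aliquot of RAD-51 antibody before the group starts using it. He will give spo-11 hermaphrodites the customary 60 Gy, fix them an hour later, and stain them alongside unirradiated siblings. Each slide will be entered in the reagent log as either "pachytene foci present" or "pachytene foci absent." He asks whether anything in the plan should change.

The plan is sound. Dose selection takes more care when an experiment needs a particular number of foci or their normal placement. In wild-type mid-pachytene nuclei, an hour after 10 to 30 Gy, the gain in foci is only about a third of the predicted break yield. Since that result differs among labs, anyone aiming at a number should check it locally. At 60 Gy, foci also lose their preference for chromosome arms.

His log, however, records only presence or absence. Unirradiated spo-11 worms lack programmed meiotic breaks and show almost no pachytene foci, while 60 Gy produces plenty. That contrast will be obvious with a working antibody even if the count is far below the predicted number of breaks, whatever the reason for the gap. Where the foci sit has no bearing on the entry either.

A dose series would add work without changing his decision. He should use 60 Gy and accept the aliquot if clear nuclear foci appear in the irradiated worms and are essentially absent from their siblings.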